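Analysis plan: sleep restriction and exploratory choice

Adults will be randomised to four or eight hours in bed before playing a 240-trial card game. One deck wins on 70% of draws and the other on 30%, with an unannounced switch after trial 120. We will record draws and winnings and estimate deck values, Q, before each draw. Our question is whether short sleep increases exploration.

Post-switch draws from the lower-valued deck will not alone establish exploration. That deck is usually the earlier favourite, which habit can sustain long after fitted values cross.

We will first compare lower-value choice rates on the pre-switch plateau, where habit supports the better deck. After the switch, we will report separate rates for each participant's earlier favourite and the other deck, using trials on which that deck was valued lower and stating both denominators. Increases in both phases will favour randomness. An increase restricted to the earlier favourite will suggest habit or slow relearning.

Our main model, fitted to all trials, will be P(old) = logistic(βΔQ + κΔH), with old-minus-new differences. Each deck's trace begins at zero and follows H ← H + η(c − H), where c is 1 when drawn and otherwise 0, and η is estimated. Cross-validation will compare hierarchical versions in which sleep alters randomness (β), habit (κ) or learning rates.

Because this approach is unvalidated, we will first run it on simulated groups playing our schedule and differing solely in κ or solely in β. Should they prove indistinguishable, we will report a "lower-value choice rate" and present both readings.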